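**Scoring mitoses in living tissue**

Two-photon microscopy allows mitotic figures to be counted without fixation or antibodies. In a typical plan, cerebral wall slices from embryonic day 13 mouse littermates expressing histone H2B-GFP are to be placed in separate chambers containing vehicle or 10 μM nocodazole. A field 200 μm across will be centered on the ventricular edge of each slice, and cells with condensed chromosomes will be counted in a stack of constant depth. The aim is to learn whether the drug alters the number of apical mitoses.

The field stays 200 μm wide whatever the tissue does. In these slices, 10 μM nocodazole thins the wall, enlarges the progenitors' endfeet and lengthens the apical surface about 1.2–1.3-fold dorsoventrally. A constant field therefore samples a smaller share of a treated slice, and shows about 20% fewer mitoses even when their total is the same. Counting per field has the same weakness as counting per 100 μm in stained sections.

Outcomes vary between laboratories, so the procedure includes checking the slices actually being scored.

1. Alongside each counting stack, acquire an overview wide enough to include two anatomical landmarks recognizable in every slice.
2. In matched optical planes, trace the apical surface from one landmark to the other, following its curvature.
3. Calculate the expansion factor, E, as the length in treated slices divided by the length in vehicle littermates.
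4. Express each count as mitoses per 100 μm of apical surface within the field.
5. If the surface has lengthened, take treated density × E as a workable corrected value, and compare it with the untouched vehicle density. If the surface has kept its size, compare raw values.

Suppose the traced lengths are 900 μm in vehicle and 1,170 μm in nocodazole, so that E is 1.3. If the densities are 5.0 and 3.7, the treated value becomes about 4.8. An apparent loss of 26% is reduced to about 4%.

E describes a single direction. Any spreading along the imaging axis would also carry cells out of a stack of constant depth, without appearing in the trace. A remainder of a few percent could thus mask a steady or even increased number of mitoses. The right report for such a result is that lengthening is sufficient to account for most of the difference, with no migration defect claimed from what is left.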